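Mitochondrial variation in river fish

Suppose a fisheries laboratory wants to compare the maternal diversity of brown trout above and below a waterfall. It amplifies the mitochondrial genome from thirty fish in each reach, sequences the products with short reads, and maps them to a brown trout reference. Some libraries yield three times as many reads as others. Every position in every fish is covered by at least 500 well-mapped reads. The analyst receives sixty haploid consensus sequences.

Before averaging distances, ask whether any sample had too few reads to reveal its variants. Apparent distance tends to rise with depth and then level off, because sparse data favor the reference base. When a collection includes samples on the rising part of that curve, the main comparison should be limited to the deeper ones.

With at least 500 reads at every position, these trout are far beyond that range. Tripling such coverage adds essentially nothing to a consensus, so all sixty fish enter the standard calculation.

Align the sequences and apply ordinary quality checks. For each pair, divide the number of differing bases by the number of positions compared, including those that do not vary. Nucleotide diversity, π, is the mean of the 435 pairwise distances within a reach. The distance between reaches, Dxy, is the mean of the 900 pairs that span the waterfall.

Lower π upstream can then be read as lower mitochondrial diversity, subject to sampling error. The molecule is a single linked locus, so conclusions about the nuclear genome require other markers.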